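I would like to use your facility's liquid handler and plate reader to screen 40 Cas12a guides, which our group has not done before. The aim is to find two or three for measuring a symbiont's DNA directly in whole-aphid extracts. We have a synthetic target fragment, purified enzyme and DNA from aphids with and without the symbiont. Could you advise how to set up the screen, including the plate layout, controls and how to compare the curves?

I'd screen all 40 on synthetic target with and without aphid DNA, then retest the best eight in extracts. Background DNA slows guides unequally, so the fastest in buffer can be overtaken. Check first that your fragment contains every site.

If you haven't ordered guides yet, favour those with five or more purines, little GC and few Us in the first eight spacer bases. With AsCas12a these tend to be slowed least, though that may not hold in AT-rich aphid DNA, so let the screen decide.

1. Use black 384-well plates with 20 µL reactions. Start with 50 nM Cas12a, 60 nM guide, 250 nM quenched ssDNA reporter and 0.1 to 1 nM target, in buffer containing 10 mM magnesium.
2. Give each guide duplicates of four conditions: target, no target, symbiont-free DNA at your real samples' concentration, and that DNA plus target. This takes 320 wells, leaving room for reporter-only, DNase-digested reporter and known working guide controls. Scatter duplicates across the plate.
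3. Preassemble enzyme and guide for 15 minutes, add target last, seal and spin. Read every minute or two for an hour at 37 °C with fixed gain. Do a dye run first to check dispensing, and allow for dead volume.
4. Rank by early linear slope in aphid DNA, minus the matching blank, because plateaus hide differences. Reject guides that respond to symbiont-free DNA.
5. Test the finalists on a target dilution series in symbiont-free extract, then on infected aphids, checking against qPCR.

Sensitivity is the main risk, since unamplified detection usually needs roughly picomolar target. If your samples fall short, pool guides or use qPCR. Crude extracts can also contain nucleases, so include a no-Cas12a control and heat or purify them if it rises.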